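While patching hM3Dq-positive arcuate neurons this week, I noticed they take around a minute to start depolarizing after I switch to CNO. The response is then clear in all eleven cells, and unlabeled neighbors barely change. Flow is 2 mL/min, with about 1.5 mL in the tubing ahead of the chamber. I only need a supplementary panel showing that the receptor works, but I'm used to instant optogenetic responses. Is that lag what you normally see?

Yes, that's normal. Your tubing alone takes 45 seconds to clear (1.5 mL at 2 mL/min), and chamber mixing plus Gq signaling easily explains the rest. Eleven of eleven responding, with quiet neighbors, is good evidence that the receptor works.

For the panel:

1. Show one trace with a CNO bar, stating whether it marks the valve switch or estimated bath arrival.
2. Plot each cell's voltage change for labeled and unlabeled neurons, comparing a one-minute baseline with a fixed window on the plateau.
3. Give the CNO concentration, cell and animal counts, and perfusion delay in the legend.

If you record more, use a fresh slice for each application, because the effect washes out slowly.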